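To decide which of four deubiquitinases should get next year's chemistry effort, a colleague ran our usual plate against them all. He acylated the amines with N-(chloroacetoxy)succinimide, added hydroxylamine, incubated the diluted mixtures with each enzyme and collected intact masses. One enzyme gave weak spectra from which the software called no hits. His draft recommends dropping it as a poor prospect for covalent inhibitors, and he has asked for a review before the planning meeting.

Test whether each enzyme keeps its signal in hydroxylamine before dropping any target. The quencher travels into the assay, where it can make a protein unreadable even though close relatives are unaffected. Weak spectra say nothing about whether this enzyme binds fragments. The cause may be destabilisation, but the mechanism is unsettled, so he needs a direct check.

He should set up four samples per enzyme: DMSO, hydroxylamine alone, quenched amine-free reaction and unquenched amine-free reaction. After the full assay incubation, he should compare absolute intensity, mass and adducts. A weak DMSO sample points to the protein preparation or the measurement. A loss confined to the samples containing hydroxylamine points to the quench. In that case he should rescreen without it, provided most protein in the unquenched blank is unmodified. If that blank is dominated by additions of about 76 Da, he needs less ester or purified products.

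For the repeat, he should combine 20 µL of each 10 mM amine in DMSO with 20 µL of DMSO holding two equivalents of ester and three of diisopropylethylamine. The plate needs DMSO-only and reagent-only wells, and an LC-MS conversion check after one hour. Tolerant enzymes get a separate aliquot, freshly quenched at the tested concentration. Sensitive enzymes get the untreated mixture.

The nominally 5 mM products are then diluted to 50 µM with 0.5–1 µM enzyme in 25 mM HEPES pH 7.5 and 50 mM NaCl, and read after 24 hours at 4 °C. Unquenched wells may carry up to 50–100 µM ester, whose effect the reagent-only wells will show.

A hit must give the expected single adduct, exceed its purified parent at the same concentration and show no multiple labelling. He should rank within each enzyme and quench condition, retest hits after purification, and examine selectivity by competition in lysate. The meeting should compare targets on those confirmed compounds. Until then, the fourth enzyme should be listed as untested.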